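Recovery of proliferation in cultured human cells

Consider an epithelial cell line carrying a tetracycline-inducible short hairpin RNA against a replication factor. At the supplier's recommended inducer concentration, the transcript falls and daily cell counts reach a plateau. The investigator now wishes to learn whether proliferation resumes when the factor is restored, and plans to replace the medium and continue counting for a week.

A medium change tests reversibility only if it ends induction. Standard doses are chosen to saturate, and their residue may maintain silencing. The dose should therefore be minimised first.

Bloodstream-form Trypanosoma brucei illustrates the scale. For VSG RNAi, start doxycycline at around 300 pg/ml, which can arrest fully yet wash out sufficiently for recovery despite the drug's potency. Tetracycline requires about 2 ng/ml, far below the customary 1 µg/ml, and is reportedly more variable. This guidance derives from one cell line, and human cells may need considerably more.

Using tetracycline-free serum, prepare roughly threefold doxycycline dilutions from the recommended dose downwards until arrest weakens, and include an untreated culture. Select the lowest concentration that reproduces full arrest in every repeat. Induce at that dose, wash, and maintain selection while following both transcript and cell number. A plateau while the transcript remains low does not establish permanent arrest.

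Finally, compare cloning efficiency with washed, uninduced cells to learn what fraction recovers, and reinduce the regrown population to check that it still responds.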